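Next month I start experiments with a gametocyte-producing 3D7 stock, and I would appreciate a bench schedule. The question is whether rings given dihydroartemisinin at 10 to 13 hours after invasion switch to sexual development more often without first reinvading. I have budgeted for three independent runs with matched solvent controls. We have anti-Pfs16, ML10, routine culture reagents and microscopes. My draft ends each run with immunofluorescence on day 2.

Extend each run past day 4 and make visible gametocyte development your main endpoint. In the cycle when rings are treated, dihydroartemisinin can increase the Pfs16-positive fraction without a detectable increase in gametocytes. Your draft could therefore show induction where there is none. Solvent controls cannot exclude this, and selecting cells with one nucleus may still include stalled asexual parasites.

1. Choose a dose that most parasites survive, and verify survival in a parallel culture left free to multiply. Heavy killing makes conversion rates unreliable.
2. On day 0, give the pulse, wash both arms and add N-acetylglucosamine to prevent asexual multiplication.
3. On day 1, before any schizonts burst, measure total parasitaemia in each arm separately.
4. For staining, take aliquots from these same cultures and add ML10 before egress begins. Score Pfs16 among all parasites at about 48 hours, and record it as marker positivity.
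5. On day 4, roughly 96 hours after invasion, count gametocytes per red cell on Giemsa smears. This is the deciding measurement, so accept only unmistakable forms, such as D-shaped or elongated cells. Leave uncertain round forms out.
6. Work out percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia. Present gametocytaemia too, so that readers can see whether a falling denominator drove any rise.
7. Smear both arms again a day or two later to check for delay. Gametocytes killed by the drug will still be missed, so a gexp02 reporter line would help if you can borrow one.
8. Compare the treated-to-control ratios from each readout. Conclude that conversion increased only if morphology or an independent reporter agrees. Describe a rise confined to Pfs16 as increased marker positivity without demonstrated conversion.

This caution rests on little evidence, and the usual size of the discrepancy is unknown. Step 8 will show whether it occurs in your stock. If you find no increase, do not extend that conclusion to other stages or to the following cycle.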